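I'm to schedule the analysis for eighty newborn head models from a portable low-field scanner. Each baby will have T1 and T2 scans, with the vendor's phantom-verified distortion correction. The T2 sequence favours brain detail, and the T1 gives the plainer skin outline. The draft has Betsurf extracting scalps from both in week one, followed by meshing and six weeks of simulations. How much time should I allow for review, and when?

Geometric warping is the obvious concern with a small magnet, but the verified correction covers that.

What holds my attention is that everything downstream rests on blending a good view of an edge with an inferior one. A blend can inherit the faults of its worse ingredient. If our T2 drags parts of the scalp out of place, a review at the end would cost me all six weeks, and one based on averages might miss the damage entirely.

On high-resolution neonatal scans, adding T2 can almost double Betsurf's mean scalp error, probably through weak contrast. Thresholding T1 keeps pace with T1-only Betsurf and has far smaller maximum errors. I don't know that this ranking holds at low field, where noise could hurt thresholding too.

I'll therefore reserve about two weeks before meshing. We'll trace three babies at each of four ages, and a colleague will repeat two to establish the error floor. I'll score all three methods by mean, 95th-percentile and maximum distance. T1 thresholding goes into the schedule provisionally, and T2 returns only if those scores justify it.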